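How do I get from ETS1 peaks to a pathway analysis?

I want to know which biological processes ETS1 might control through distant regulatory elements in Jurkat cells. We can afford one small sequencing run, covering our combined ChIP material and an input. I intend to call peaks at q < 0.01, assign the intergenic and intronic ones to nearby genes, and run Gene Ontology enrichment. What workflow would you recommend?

Best answer: Spend your effort on the peak list before assigning any genes, because every doubtful peak can contribute a doubtful target.

With lightly sequenced, pooled ETS1 ChIPs from Jurkat, expect around one significant peak in four to fall outside a DNase map of primary CD4+ T cells. Such peaks largely fail ChIP-qPCR, whereas those within the map mostly pass. Nearly all the outside peaks are distal, so your selection concentrates them. They are probably mostly false calls that the q-value doesn't catch, although they could just be your weakest peaks, which a stricter threshold would also remove. Here is how to choose.

1. Call peaks as planned, and fetch a public CD4+ T cell DNase map.
2. Label a peak as inside if its best window, about 250 bp, directly overlaps a sensitive region. Label the rest as outside.
3. Before deleting anything, plot the scores of the distal peaks in each class.
4. Pick about ten distal outside peaks, from weak to strong. Pair each with a distal inside peak of similar score, so that neither strength nor promoter proximity decides the comparison.
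5. Make two fresh ChIPs and run qPCR on those sites and two negative control regions.
6. Normalize to input and average over the ChIPs. A site passes at twofold or more over the mean of the negatives.

Keep any peak that recurs in independent ChIPs and vanishes on ETS1 depletion, whatever its label. For the rest, follow the qPCR. If success rises with score in both classes, or both mostly fail, use a stricter cutoff. If outside sites frequently pass irrespective of score, switch maps or use yours just to annotate. If only inside sites pass, accept that you may lose some real sites, drop the outside peaks, and run gene assignment and GO on what remains.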